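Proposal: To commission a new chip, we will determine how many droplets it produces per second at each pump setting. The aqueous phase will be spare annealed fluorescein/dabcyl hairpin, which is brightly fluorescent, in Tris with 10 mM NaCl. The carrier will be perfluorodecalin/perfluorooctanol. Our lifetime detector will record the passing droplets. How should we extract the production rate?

Review: A probe prepared for bulk work will here be surrounded by interface, which can change how it emits. Indeed, low salt distorts labelled hairpin decays in this carrier, probably through the oil boundary, so lifetime assays should start at 150 mM NaCl.

That effect may well occur in this sample, but it matters only if the shape of the decay enters the answer. You are counting flashes separated by dark oil. A change in nanosecond decay cannot alter how often a droplet arrives.

Use the spare solution as it is. Sum the photons into time bins much shorter than a droplet's transit, set a threshold between the oil and droplet signals, and divide the number of bursts by the recording time. Let the flow settle after each pump adjustment.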